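A genome analyst would naturally expect that testing all open DNA regions together gives the best chance of finding which regulatory proteins' binding sites are disrupted by variants. But a protein working in one cell type gets lost among irrelevant regions.

Psychologists can lose an effect too. When a rubber hand and a visible real hand are stroked together, using a wrong-sided model weakens ownership but largely spares the doubled touch. Averaging the ratings can conceal the change.

In both cases, unresponsive material waters down a specific effect.

**Exercise**

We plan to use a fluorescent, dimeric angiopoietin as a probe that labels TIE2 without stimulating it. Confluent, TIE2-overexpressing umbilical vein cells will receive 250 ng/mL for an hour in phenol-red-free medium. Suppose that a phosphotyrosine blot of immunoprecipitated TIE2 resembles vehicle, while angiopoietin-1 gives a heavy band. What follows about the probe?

**Solution**

The blot merges receptor populations. Junctional TIE2 corresponds to the single cell type or the ownership rating, and other TIE2 to the unresponsive remainder. A poorly oligomerized ligand can activate junctions yet look blank on a blot, probably through dilution. Only strong activation has been excluded, so the probe might still disturb what it labels.

Before calling it inert, stain confluent monolayers for phospho-Tyr992 and total TIE2, in channels clear of the probe. Select contacts without seeing the phospho image, subtract background, and divide phospho by total, which distinguishes activation from mere gathering of receptor. Keep both controls and run three independent experiments. A repeatable increase over vehicle disqualifies the probe.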